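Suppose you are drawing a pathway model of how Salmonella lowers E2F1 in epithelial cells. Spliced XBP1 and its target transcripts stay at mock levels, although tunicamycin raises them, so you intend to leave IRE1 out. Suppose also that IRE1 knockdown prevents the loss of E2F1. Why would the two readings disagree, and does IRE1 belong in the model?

**How do such readings arise?** During epithelial Salmonella infection, IRE1 can be phosphorylated and lower E2F1 through JNK without increased splicing. Flat splicing therefore cannot exclude it.

**Why does splicing stay flat?** The reason is unsettled. Loss of the ligase RTCB may contribute, or cleavage may be too weak or brief to detect.

**What should you do?** Labs differ on this pattern, so check your cultures. Measure phospho/total IRE1 against mock from 1 hour, scoring it separately from splicing. If phosphorylation rises and knockdown blunts phospho-JNK, draw IRE1 upstream of JNK.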